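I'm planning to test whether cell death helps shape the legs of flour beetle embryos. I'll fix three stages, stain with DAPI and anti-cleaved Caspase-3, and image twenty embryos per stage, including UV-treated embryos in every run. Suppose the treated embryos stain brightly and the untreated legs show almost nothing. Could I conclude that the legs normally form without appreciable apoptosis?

Your argument would carry a test's performance under severe stress over to undisturbed tissue. That step is unsafe, because stress may produce a much more conspicuous signal than normal life does, and the detection limit can lie between them. The UV embryos would show that the procedure worked. The untreated legs might still contain dying cells, and you would have ruled out a shaping process that you couldn't see.

There is a precedent in fly eye discs, where anti-cleaved Caspase-3 can label induced death while missing developmental death that anti-cleaved Dcp-1 detects. Even there the picture is mixed, as some labs get next to no normal signal with Dcp-1. For beetles, it is only grounds for a check.

With your proposed data, write that few cells were labeled and that the marker may underdetect normal apoptosis. Before going further, stain untreated siblings for cleaved Dcp-1, separately because both antibodies are rabbit. Try 1:200, and use UV embryos to see whether it cross-reacts in your species. Then compare matching leg regions in the untreated animals, holding settings steady within each series. Extra labeling would need a specificity check, such as suppressing apoptosis. Two blank stains would support only "little apoptosis was detected with either marker at these stages."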